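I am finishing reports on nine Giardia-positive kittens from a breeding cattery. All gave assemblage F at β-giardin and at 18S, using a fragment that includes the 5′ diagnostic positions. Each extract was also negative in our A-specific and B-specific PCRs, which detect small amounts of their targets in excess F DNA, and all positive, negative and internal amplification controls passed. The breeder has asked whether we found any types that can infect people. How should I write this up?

Most people would start by writing "assemblage F, with no zoonotic assemblage detected", and that is the right report for these kittens.

Such wording goes too far when it rests on 18S and β-giardin alone. Those assays can both return spotless F sequences from a cat that also carries B, leaving its status undetermined. You, however, have valid negative results from separate A and B assays that work against a background of F. The possibility left open by sequencing has already been tested in every extract, so you need no further locus.

Go ahead and issue one report per kitten. List F as present, supported by both sequences, and enter "no" for potentially zoonotic assemblages, defining this as none detected. Name the four assays, state that the controls passed, and include the collection date and your laboratory's detection limits.

For the breeder, a sentence will do: "The kittens have a cat-adapted type of Giardia, and we did not detect either of the main types that infect people in these samples."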